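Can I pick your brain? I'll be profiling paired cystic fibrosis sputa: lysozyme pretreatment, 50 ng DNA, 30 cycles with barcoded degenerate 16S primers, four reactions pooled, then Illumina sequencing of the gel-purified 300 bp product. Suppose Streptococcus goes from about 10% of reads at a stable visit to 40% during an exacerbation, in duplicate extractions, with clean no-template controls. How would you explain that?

My first thought is that Streptococcus really did become a larger part of the community during the exacerbation. The duplicates argue against an extraction fluke, and the clean controls argue against contaminated PCR reagents.

Could uneven amplification have done it? Degenerate primers and 30 cycles will favour some templates, so the true shares may not be exactly 10% and 40%. But both samples get the same primers, input and cycling, so any preference for Streptococcus applies at both visits. You've gone from 1:9 to 2:3 against everything else, a sixfold change in odds. To manufacture that, the organisms present would have to be largely replaced by ones that amplify very differently, which would be conspicuous in your profiles. Pooling four reactions also smooths out random PCR variation.

So I'd take it as a real, roughly fourfold rise in relative abundance, meaning that Streptococcus expanded, its neighbours declined, or both. Streptococcus has gained substantial ground in that patient's sputum.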